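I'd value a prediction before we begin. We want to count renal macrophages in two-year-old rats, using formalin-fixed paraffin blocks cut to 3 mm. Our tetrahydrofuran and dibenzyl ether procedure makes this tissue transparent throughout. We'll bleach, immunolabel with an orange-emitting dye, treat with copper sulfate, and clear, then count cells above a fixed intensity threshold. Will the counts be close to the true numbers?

People usually worry first about an opaque core hiding cells, but your procedure clears this tissue all the way through.

What catches my eye is that you suppress background with the label already present. When the two share a bath, both may dim, and a cleaner picture can conceal the fact that real objects have gone missing.

Your copper is meant for pigment in the old kidneys, yet it will also reach the dye on the macrophages. In thick human blocks cleared with solvent, that sequence can reduce specific signal, probably because copper acts on the bound fluorophore. I therefore suspect that weakly stained cells will slip under your threshold and the counts will run low. I can't promise that, or give a percentage, because yours is rat tissue, dyes may differ, and laboratories don't all see the same thing.

I would give the copper before immunolabeling. Wash off the peroxide, then use 10 mM copper sulfate in 50 mM ammonium acetate at pH 5 for three hours, protected from light. Rinse in PBS twice for an hour and again overnight. In human tissue, this single early treatment keeps working through weeks of processing.

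To settle it for rat, divide one kidney among early copper, late copper and no copper, with no-primary controls for each. Hold the imaging settings constant, and record background and signal above background separately. Set your counting threshold once you've confirmed that early copper dims pigment without dimming the macrophages.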